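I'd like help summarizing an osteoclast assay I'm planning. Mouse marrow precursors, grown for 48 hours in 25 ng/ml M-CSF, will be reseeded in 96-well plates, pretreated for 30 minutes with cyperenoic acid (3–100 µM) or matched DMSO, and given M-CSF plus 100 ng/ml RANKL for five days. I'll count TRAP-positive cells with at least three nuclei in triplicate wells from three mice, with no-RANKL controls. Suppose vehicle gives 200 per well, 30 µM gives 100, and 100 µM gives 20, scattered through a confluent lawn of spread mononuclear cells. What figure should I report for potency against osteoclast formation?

Our counts are 50% of vehicle at 30 µM and 10% at 100 µM, so let's ask what else each ingredient could be doing.

The compound might kill precursors, and because fusion needs neighbours, substantial cell loss could mimic inhibition. But even at 100 µM we have a confluent lawn of spread mononuclear cells. Killing sufficient to explain a 90% fall should leave sparse wells or rounded cells. Some slowing of growth remains possible, but there are plenty of cells available to fuse, and toxicity is even less likely at 30 µM.

DMSO can itself affect differentiation, but it is matched, and the vehicle wells form osteoclasts well. M-CSF, RANKL, plastic and reseeding are shared too. Serum albumin may bind some of this lipophilic acid, which makes our concentration nominal without invalidating it.

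We can therefore report an IC50 of about 30 µM for RANKL-induced formation of TRAP-positive cells with at least three nuclei over five days, with 90% inhibition at 100 µM and no overt loss of the monolayer. For the final figure, we fit the full concentration series for each mouse, normalized to its own vehicle, and give the geometric mean and range.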